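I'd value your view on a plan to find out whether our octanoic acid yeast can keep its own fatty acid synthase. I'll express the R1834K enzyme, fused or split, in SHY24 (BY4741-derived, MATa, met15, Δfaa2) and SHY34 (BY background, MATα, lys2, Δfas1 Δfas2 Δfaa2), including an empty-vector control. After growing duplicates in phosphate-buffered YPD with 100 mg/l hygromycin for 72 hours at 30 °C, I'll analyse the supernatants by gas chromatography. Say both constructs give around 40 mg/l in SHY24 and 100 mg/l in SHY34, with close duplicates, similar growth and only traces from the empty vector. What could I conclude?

The first thing I notice is that your strains also differ in mating type and in met15 versus lys2. Could that explain a 2.5-fold gap? I doubt it. Both are BY derivatives lacking FAA2, YPD supplies methionine and lysine, and they grew similarly. That leaves the native synthase as the likely cause, and the empty vector shows that the octanoate comes from your enzyme.

So the yeast can keep its own synthase, but at a cost of roughly 60% of the titre, and fusion doesn't rescue that. Competition for acetyl-CoA and malonyl-CoA would fit, although these data don't establish the mechanism. For production, I'd use SHY34.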